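Two molecules that travel equally far look like one, and I'll usually call it whichever I was expecting. Today's reading on transcription makes this concrete. A polymerase deprived of one nucleotide should stop at a fixed place, so RNA length reveals its start. If it slips through to the next stop, a later start mimics an earlier one. Marking the first nucleotide lets that contribution be measured and subtracted.

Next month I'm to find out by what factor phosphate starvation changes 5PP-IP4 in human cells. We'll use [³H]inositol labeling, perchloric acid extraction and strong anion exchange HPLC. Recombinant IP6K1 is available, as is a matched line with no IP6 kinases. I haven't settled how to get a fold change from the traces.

My peak corresponds to the ambiguous RNA band, since another species appears to elute with 5PP-IP4. A steady contribution from it would pull any fold change toward one, and I could miss a real response. Tritium marks all the inositol compounds, so I have no selective label and must subtract genetically.

The peak is worth measuring, as it can be mostly kinase-dependent in untreated cells. Complete knockout leaves an unidentified remnant, whose size I need to establish in our line. It can also raise a distinct, earlier IP5 peak, which would spoil the subtraction if included.

I'll therefore make standards with IP6K1: 5PP-IP4 from labeled I(1,3,4,5,6)P5 with ATP regeneration, and I(2,3,4,5,6)P5 from labeled IP6 with ADP. I'll integrate those positions separately in both genotypes, fed and starved, at least three times. After dividing by lipid counts, I'll subtract each condition's knockout remnant and compare the differences, stating my assumption that the knockout leaves the contaminant unchanged.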